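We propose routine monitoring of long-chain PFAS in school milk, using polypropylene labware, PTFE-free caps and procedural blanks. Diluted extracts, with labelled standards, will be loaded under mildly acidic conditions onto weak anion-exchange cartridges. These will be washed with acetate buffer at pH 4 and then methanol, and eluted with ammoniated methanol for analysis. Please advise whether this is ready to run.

Contamination from fluoropolymer labware is the usual worry, but your equipment avoids it.

I also considered the discarded organic wash, since any cleanup that loosens the target lowers the amount recovered. Rinsing salt from soil minerals, for example, carries away carbon as well.

For that to happen here, solvent alone would have to release the PFAS. It does with amine-coated magnetite (Fe3O4-PSA), where 30 seconds in acetone elutes them and later base probably gets only the rest. Your sorbent, however, is a weak anion-exchange cartridge. It holds these acids through methanol and releases them when ammonia neutralises its charged sites. Discard the wash as planned and submit the ammoniated methanol eluate.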